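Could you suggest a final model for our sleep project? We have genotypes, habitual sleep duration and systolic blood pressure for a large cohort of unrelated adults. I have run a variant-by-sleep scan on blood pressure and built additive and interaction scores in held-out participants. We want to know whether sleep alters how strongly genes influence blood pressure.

Build an additive polygenic score for sleep from your discovery data, and check that it predicts sleep in the held-out group. With standardized scores, test the product here, keeping measured sleep as a main effect:

pressure ~ S_add + sleep + S_int + S_int×S_sleep + covariates

Sleep is heritable, and blood pressure might modify its genetic effects. Multiplying by recorded hours would then put blood pressure inside its own predictor, a bias that robust standard errors cannot remove. The sleep score avoids this at some cost in power. Finally, exchange the traits, redo both scans and correct for testing both directions.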